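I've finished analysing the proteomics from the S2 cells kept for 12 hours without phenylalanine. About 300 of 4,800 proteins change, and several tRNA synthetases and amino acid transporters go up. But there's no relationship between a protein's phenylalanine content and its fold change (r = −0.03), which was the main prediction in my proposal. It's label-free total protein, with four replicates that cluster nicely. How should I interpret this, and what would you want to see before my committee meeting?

Your cells appear to have responded to starvation, but phenylalanine content doesn't predict protein abundance at 12 hours. The synthetases and transporters suggest an ATF4-type response. Your prediction is unsupported for abundance but remains open for synthesis, because total protein is dominated by material made before starvation, especially in cells that take a day or so to double.

Before the meeting, I'd want to see the following:

1. Plot fold change against phenylalanine percentage, count and consecutive residues, adjusting for length and abundance and using the other amino acids as comparisons. Label the new analyses exploratory.
2. Repeat this for short-lived proteins, where reduced synthesis should show first, using published half-lives.
3. Check proteins that vanish in starved samples, since filtering or imputation could hide your strongest responders.
4. Run pathway enrichment on the 300, with the 4,800 as background.
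5. Show growth, viability and protein per cell if available, because normalisation conceals a global decline.

Present the null result plainly, then propose pulsed SILAC with heavy lysine and arginine to measure synthesis directly. If that also shows no relationship, revise the hypothesis. Ribosome profiling is the better follow-up if your real claim concerns stalling at phenylalanine codons.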